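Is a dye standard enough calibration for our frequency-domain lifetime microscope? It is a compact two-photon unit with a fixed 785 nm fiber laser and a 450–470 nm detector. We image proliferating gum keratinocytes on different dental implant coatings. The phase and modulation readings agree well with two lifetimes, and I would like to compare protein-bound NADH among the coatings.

What stands out is the 785 nm laser paired with keratinocytes. Even proliferating ones hold plenty of keratin, and its interference increases rapidly from about 780 nm. It shares NADH's emission band, overlaps mitochondria, and decays in roughly 1.5 ns. A two-lifetime model can therefore count it as bound NADH, whether you measure phase or photon arrival times. Dye calibration cannot reveal this.

Borrow a tunable system and make the comparison at 720–750 nm. To choose the setting, step from 725 to 810 nm with NADH, keratin, their mixture, your cells and gingival fibroblasts. Lengthening toward 1.5 ns in keratinocytes but not fibroblasts implicates keratin, and you should stay below its onset.

Then immunoblot cells from each coating, since unequal keratin levels could imitate a metabolic difference. Where feasible, see whether keratin 5 or 14 siRNA shortens the mean lifetime relative to non-targeting siRNA. Knockdown can disturb metabolism too, so it provides only a warning. Even with shorter excitation, describe your bound fractions as apparent.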